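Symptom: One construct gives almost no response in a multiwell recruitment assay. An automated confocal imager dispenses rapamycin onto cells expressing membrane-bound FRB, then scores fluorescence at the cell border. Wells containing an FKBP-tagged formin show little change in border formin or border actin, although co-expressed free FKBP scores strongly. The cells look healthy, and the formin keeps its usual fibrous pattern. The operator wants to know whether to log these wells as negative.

The persistent fibrous pattern suggests that actin is holding the formin, so these wells cannot yet report its activity at the membrane. Dispense latrunculin A to 500 nM and rapamycin to 1 µM to release and capture it. When actin nodes and border recruitment appear, after approximately 15–20 minutes, exchange three times into warm medium with rapamycin only. Stagger wells so each is imaged directly after washing, because regrowth takes just minutes to begin. Support for these settings is limited to one formin, so check the timing in a few wells first.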